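Speech-feedback software is meant to remove the natural variation from the vowels that speakers hear themselves produce. Even at full strength it can leave much of it, probably through tracking and filtering errors. Unchanged speech may then be wrongly declared independent of hearing.

Similarly, biochemists add negative charges to the greasy groove of TRC40, a carrier of membrane proteins, to stop it binding cargo. Certain cargoes stay bound, possibly by electrostatic attraction, and risk being assigned to another site. The mechanisms differ, but both inferences rest on an unverified zero.

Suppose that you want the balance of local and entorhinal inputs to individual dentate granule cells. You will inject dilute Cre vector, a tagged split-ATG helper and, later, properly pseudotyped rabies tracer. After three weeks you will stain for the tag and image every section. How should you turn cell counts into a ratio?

Look for whatever is assumed to be inactive. If some activity remains, its effects get attributed to something else.

| Case | Supposedly disabled | Remainder mistaken for |
|---|---|---|
| Speech | Heard variation | Correction without hearing |
| TRC40 | Cargo groove | Binding elsewhere |
| Tracing | Helper without Cre | Synaptic spread |

Even split-ATG helpers probably leak enough TVA receptor to admit tracer directly, with too little tag to stain. These cells can match a single starter's local inputs in number, while distant regions stay clean, so the ratio reads high. Headphone output can be re-measured trial by trial, but false inputs cannot be picked out individually, so you need separate animals.

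- Prepare several no-Cre mice with identical batches, doses, coordinates, sampling and three-week survival.
- Confirm that they lack entorhinal labelling.
- Subtract their mean local count from the experimental local mean, excluding starters, and divide by the unaltered entorhinal mean.
- Recalculate for each brain using the highest control count, and claim only what survives.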